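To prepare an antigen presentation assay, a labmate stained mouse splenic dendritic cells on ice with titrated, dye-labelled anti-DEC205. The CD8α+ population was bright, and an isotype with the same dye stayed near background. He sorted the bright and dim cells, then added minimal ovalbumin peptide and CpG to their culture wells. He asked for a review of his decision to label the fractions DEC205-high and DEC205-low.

His labels are justified. Brightness can misrepresent receptor expression when a minimal epitope or CpG is coupled to the staining antibody, because either cargo may anchor it to cells lacking the receptor. Such reagents call for a cargo-matched isotype and competition with each cargo. In this experiment, however, peptide and CpG entered the wells after sorting, and the antibody carried only dye. They could not have affected the gates. His ordinary isotype control is appropriate, and he should check sort purity as usual and continue with the presentation assay.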